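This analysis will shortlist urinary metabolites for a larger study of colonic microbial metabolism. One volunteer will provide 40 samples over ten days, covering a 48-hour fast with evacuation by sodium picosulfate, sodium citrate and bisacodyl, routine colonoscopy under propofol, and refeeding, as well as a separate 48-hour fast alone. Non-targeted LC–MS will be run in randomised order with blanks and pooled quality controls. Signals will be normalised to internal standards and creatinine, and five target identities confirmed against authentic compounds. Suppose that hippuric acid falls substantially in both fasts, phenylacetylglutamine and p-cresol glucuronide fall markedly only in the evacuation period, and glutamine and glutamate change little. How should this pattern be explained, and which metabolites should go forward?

If I imagine this shortlist failing despite clean blanks and quality controls, I look for something that accompanied evacuation but was absent from the fast alone. Propofol fits. Its abundant urinary conjugates could suppress ionisation of co-eluting compounds, or it might compete for glucuronidation. To mislead me, though, a brief sedation would have to markedly lower two separate compounds, one made by glutamine conjugation and the other by glucuronidation. That seems unlikely, and propofol cannot explain any fall in samples collected after evacuation but before sedation. I would look at those samples and exclude drug-derived features from the shortlist.

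Next I wonder about creatinine, since purging changes hydration. Normalisation handles most of the concentration change, and a large denominator error would drag glutamine and glutamate down too. Their stability argues against that, and also against a shortage of glutamine for conjugation.

The remaining way to go wrong is to overread the biology. Evacuation removes bacteria together with their substrates, so I cannot separate those effects, but both belong to colonic microbial metabolism. Bacteria make phenylacetate from phenylalanine and p-cresol from tyrosine, and during a simple fast they can keep fermenting retained material, mucus and shed cells. Hippurate depends more on incoming food, through both preformed benzoate and plant polyphenols that microbes convert. Its fall in both fasts therefore shows dietary dependence without excluding a microbial contribution.

I would read the pattern as loss of dietary precursors for hippurate, and loss of colonic protein fermentation for the other two conjugates. Phenylacetylglutamine and p-cresol glucuronide should go forward as the leading candidates. I would keep hippurate only as a secondary, diet-sensitive marker if intake is controlled, and use glutamine and glutamate as comparators.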